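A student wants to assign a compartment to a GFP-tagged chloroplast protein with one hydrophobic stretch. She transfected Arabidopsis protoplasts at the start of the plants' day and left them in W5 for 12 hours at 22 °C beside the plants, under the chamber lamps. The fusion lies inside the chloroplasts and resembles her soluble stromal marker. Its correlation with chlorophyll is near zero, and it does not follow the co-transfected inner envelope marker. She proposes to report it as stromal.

An image records how far a protein has travelled by the time it is observed. Fluorescence inside the chloroplast shows that import has occurred. From there, the signal is the sum of three possible pools, in the envelope, the stroma and the thylakoids.

Chlorophyll marks the thylakoids, so a dominant thylakoid pool would raise the Pearson correlation to somewhere around 0.7. A dominant envelope pool would trace the envelope marker. Neither appears here, which leaves the stroma.

Could that pool be waiting for delivery? This concern arises after dark incubation, when import carries on but movement into thylakoids can stall. Such cells need to be examined after illumination before a destination is assigned. Hers, however, spent all 12 hours under growth lamps during the donors' day. Darkness cannot account for their pattern, and no extra light treatment is called for.

She should therefore proceed with the ordinary analysis, summarize both correlations over roughly 16 cells, show the stromal marker alongside, and report the fusion as stromal under the stated conditions.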